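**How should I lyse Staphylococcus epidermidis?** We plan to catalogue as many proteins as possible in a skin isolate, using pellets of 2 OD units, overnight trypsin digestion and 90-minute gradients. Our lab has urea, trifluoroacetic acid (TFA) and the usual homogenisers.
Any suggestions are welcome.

**Best answer:** Everything you want sits inside a tough coat, and whatever a reagent cannot reach tends to be undercounted. A dye for marking dead *Halobacterium* cells misses some, probably partly because their surface layer obstructs it. Your isolate's wall might likewise hinder TFA and shorten your catalogue.

That is only a suspicion, but in *S. aureus*, TFA can give about a third as many peptides as bead-beating, despite complete killing and normal protein yield. So let identifications choose your method. Split one culture and compare, in triplicate, neat TFA (5 minutes, 55 °C) with bead-beating in buffered 8 M urea. Use equal peptide loads and identical acquisition, with match-between-runs off. Adopt TFA only if it identifies comparably many peptides.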